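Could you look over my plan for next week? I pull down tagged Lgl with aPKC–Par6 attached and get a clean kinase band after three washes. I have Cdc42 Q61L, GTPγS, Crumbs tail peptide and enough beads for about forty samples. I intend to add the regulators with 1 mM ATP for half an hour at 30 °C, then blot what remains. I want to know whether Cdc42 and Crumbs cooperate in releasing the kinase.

Your ATP control would be nearly stripped, hiding any cooperation. In cells, the stalled kinase probably holds ADP, whose departure the regulators appear to promote. Washed complex mostly behaves as empty, so expect ATP to remove roughly four-fifths within minutes, even when cool.

The essential change is to reload ADP. Incubate the beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring them to 16 °C. Try 10–15 minutes and leave the ADP in, although both choices need checking.

Take time zero. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately 100 µM ATP. Stay at 16 °C and sample at 2.5, 5, 10 and 15 minutes, separating and washing the beads promptly. Normalize kinase/Lgl to time zero and compare initial slopes.

First run ATP alone on loaded and unloaded beads. If loading leaves a fast drop, load longer or raise the ADP. Then compare both regulators plus ATP with each singly plus ATP, ATP alone, and regulators without ATP.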